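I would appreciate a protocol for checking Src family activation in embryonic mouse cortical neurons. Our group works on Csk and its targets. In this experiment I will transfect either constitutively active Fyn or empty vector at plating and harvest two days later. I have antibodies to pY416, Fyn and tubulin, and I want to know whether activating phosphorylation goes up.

A whole-lysate blot will answer this. Lysates mislead when Csk is knocked down in these neurons, because total pY416 barely moves while the share associated with surface proteins rises. You are expressing constitutively active Fyn, which strongly raises pY416 across the cell. A surface pull-down would rise along with its input, and their ratio would miss the activation.

1. Set up Fyn and empty-vector cultures side by side, with equal cell numbers and DNA amounts. Repeat the pair in independent neuron preparations.
2. At two days, put the dishes on ice and rinse them with cold PBS.
3. Lyse in your usual cold buffer, such as RIPA, with fresh protease and phosphatase inhibitors. Include orthovanadate to protect phosphotyrosine, and handle the paired dishes equally quickly.
4. Clear the lysates in a refrigerated centrifuge, measure their protein concentrations, and heat equal amounts in SDS sample buffer.
5. Run each pair on the same gel and transfer it to one membrane. Block with BSA in TBS-Tween, then probe for pY416.
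6. Take several exposures and quantify one in the linear range. The active Fyn lanes can saturate easily, which would understate the increase.
7. Probe for Fyn to confirm expression and for tubulin to check loading. These run close to the pY416 band, so use separate fluorescence channels or a duplicate blot.
8. Divide pY416 by the loading signal and express each Fyn sample relative to its paired vector control. Keep total Fyn as an expression check, since dividing by it would obscure the overall increase you want to measure.

The antibody recognizes several family members, so describe the signal as Src family pY416. Plot the whole-lysate fold change for each preparation, and take a consistent increase as your evidence of activation.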